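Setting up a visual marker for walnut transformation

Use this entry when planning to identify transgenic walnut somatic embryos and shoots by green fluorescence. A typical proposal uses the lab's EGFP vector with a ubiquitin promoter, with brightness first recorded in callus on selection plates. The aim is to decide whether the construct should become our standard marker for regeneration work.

Each brightness reading combines tissue background with light from one reporter, in one line, at one developmental stage. Early readings need not predict later ones. In YZ1 cotton with pK7WG2.0 and doubled 35S, G3GFP pales between callus and embryo while sfGFP and Clover stay bright. Walnut and our promoter lie outside that evidence, so approve markers only after differentiation.

1. Establish about ten independent fluorescent lines each of EGFP and sfGFP, because individual lines can differ. Match vector and promoter to make the comparison fair.
2. Image callus and, later, stage-matched embryos with constant, unsaturated settings, so that the readings are comparable.
3. Subtract empty-vector values to remove background, then calculate the EGFP-to-sfGFP ratio at each stage.
4. Replace EGFP if that ratio falls in nearly every line, since few usable lines would remain. Where only some fade, retain the bright ones.
5. Troubleshoot expression and imaging if both reporters fade throughout, because you then lack a working reference.
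6. If EGFP embryos remain bright, confirm the signal in shoots and adopt the construct.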